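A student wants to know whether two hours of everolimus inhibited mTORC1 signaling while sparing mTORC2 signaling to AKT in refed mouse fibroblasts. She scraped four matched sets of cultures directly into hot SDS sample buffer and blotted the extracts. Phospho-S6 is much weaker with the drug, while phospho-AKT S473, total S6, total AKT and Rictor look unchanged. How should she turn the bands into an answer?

Within the linear range, band intensity equals the amount of target loaded times a detection factor. Dividing phosphoprotein by total protein cancels loading, and dividing by vehicle on the same blot cancels the detection factors:

Relative phosphorylation = (phospho / total) with drug ÷ (phospho / total) with vehicle.

An mTOR immunoprecipitation would add another factor, the fraction of partner remaining bound, which everolimus can lower for Rictor despite steady phospho-AKT. Her whole-cell SDS extracts involve no such factor. The usual reading stands: mTORC1 signaling fell, and signaling to AKT was spared.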